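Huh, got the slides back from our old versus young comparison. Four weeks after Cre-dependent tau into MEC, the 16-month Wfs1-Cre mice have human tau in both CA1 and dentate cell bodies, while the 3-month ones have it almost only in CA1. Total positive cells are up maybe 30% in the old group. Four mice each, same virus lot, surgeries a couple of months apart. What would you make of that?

I'd suspect a difference in which entorhinal cells expressed the virus before crediting age. Dorsal Wfs1 cells project to CA1, while reelin-positive stellate cells project to dentate, so a new destination suggests a new source. The 30% could easily be noise with four mice each, and age is confounded with surgery date.

1. The injections may have differed in depth or effective dose. Even in Wfs1-Cre mice, going from DV −3.3 to −3.7 (at AP −4.85, ML 3.45) shifts spread from CA1 toward dentate, possibly because ventral Wfs1 cells include stellate cells. Older skulls, pipette calibration and aliquot handling can all contribute. Compare injection sites and records, then go shallower or, if placements match, lower the dose.
2. Cre specificity may be looser in older mice. Low-dose Flex-GFP at matched sites in both ages would test this.
3. Virus may have reached dentate directly, though expression there would need ectopic Cre. Transgene RNA in granule cells would show that, and a smaller volume should help.
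4. Aging may really alter spread. That becomes credible if placements and source cells match and granule cells contain human tau protein without its RNA.

Start by mapping each injection's center and ventral extent, blind to age and hippocampal result, and staining spare MEC sections for human tau, Wfs1 and reelin. Tau in reelin cells, with an axon band in the dentate middle molecular layer, points to the first two explanations. Also recount CA1 and dentate separately, blind and normalized to entorhinal expression, since dentate may account for the whole increase.

For the repeat, calibrate depth with Flex-GFP at each age, then interleave ages on the same days from shared aliquots, aiming for eight to ten mice each. Don't pool dorsal and ventral placements.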